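A test tuned to a sensitive subject can turn a difference of degree into an apparent absence. In sparse labelling of mouse neurons, a dilute driver vector activates a fluorescent reporter. Hippocampal dilutions can leave infected Purkinje cells unlit, probably because their activation threshold is higher. Supplying more driver reveals some of them.

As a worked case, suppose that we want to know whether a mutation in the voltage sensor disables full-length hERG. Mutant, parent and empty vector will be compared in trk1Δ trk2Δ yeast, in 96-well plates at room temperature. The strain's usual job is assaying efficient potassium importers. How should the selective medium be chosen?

Here too the subject is new to the assay, and may need more input before it shows anything. Potassium takes the driver's place. Since hERG is probably mostly closed at yeast voltages, an importer's customary 1 mM could leave parent and mutant equally stalled, concealing any defect.

The parent can rescue at about 5–10 mM KCl, but laboratories' findings vary, and extra potassium eventually rescues the host itself. Therefore grow washed parent and empty-vector cells across 0–100 mM, including 5, 7.5 and 10 mM, for four to five days. Subtract their growth rates at each concentration. Assay the mutant where the difference peaks, just under the empty vector's growth threshold.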